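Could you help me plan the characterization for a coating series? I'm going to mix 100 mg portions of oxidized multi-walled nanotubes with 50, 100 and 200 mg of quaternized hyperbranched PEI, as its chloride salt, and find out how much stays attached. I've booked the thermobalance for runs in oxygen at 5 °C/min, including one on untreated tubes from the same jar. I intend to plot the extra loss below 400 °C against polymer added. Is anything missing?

Add nitrogen elemental analysis, and base the plot on that. Under your conditions, tubes with this coating lose far more mass below 400 °C than the bare-tube loss and their nitrogen-derived polymer content can cover. The likely explanation is that part of the nanotube carbon burns with the polymer, which your untreated run could not reveal.

1. Wash all three products to remove unbound polymer, and dry them.
2. Submit five samples: the three products, the starting tubes and the very chloride salt you use for coating. Quaternization and the counterion alter nitrogen content, so unmodified PEI is the wrong reference.
3. With N as nitrogen mass percentage, calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes) for each product.

This is a workable measure, although its accuracy for such hybrids isn't established. Keep your thermobalance booking to show qualitatively that the tubes are coated. Then plot the nitrogen results against polymer added, and title that axis "estimated loading".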